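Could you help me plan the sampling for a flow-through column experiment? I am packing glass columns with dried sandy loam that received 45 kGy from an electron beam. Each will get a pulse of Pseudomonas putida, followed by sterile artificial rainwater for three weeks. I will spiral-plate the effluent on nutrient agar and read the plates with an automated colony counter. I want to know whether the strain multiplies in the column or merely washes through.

Most people would first add up the cells leaving the column and call any excess over the input growth. However, even 45 kGy can leave live bacteria in dry soil. Once wetted, they can multiply on dead biomass and enter the effluent, where your counter will score them as Pseudomonas. How often this happens is poorly known, so test your own loam.

Before packing, incubate moistened samples and plate them at intervals, keeping the plates at least a week. If colonies appear, autoclave the moist soil in its columns shortly before use and retest. Treat every column alike, since heat changes soil chemistry.

Most importantly, run replicate columns on rainwater alone for all three weeks. Plate their effluent at every collection and record the detection limit. From inoculated columns, identify representatives of each colony type by strain-specific PCR and multiply each count by the confirmed fraction. Check the soil likewise at dismantling.

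You have evidence of multiplication if confirmed cells in the effluent and soil together clearly exceed the input.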